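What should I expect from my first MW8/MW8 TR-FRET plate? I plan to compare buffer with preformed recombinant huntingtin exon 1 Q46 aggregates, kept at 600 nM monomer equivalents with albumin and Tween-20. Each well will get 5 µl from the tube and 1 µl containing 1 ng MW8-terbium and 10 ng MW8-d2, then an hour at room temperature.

Expect a signal clearly above buffer. With any no-wash proximity assay it's worth working out what reaches the well, because scarce antigen can vanish, probably by forming too few antibody pairs to stand out from free label. In this assay that happens below roughly 40 nM, so people who dilute to 10 nM, as they could for washed electrochemiluminescence, are likely to see nothing.

You have no such dilution step. Five parts in six of 600 nM is 500 nM, about twelve times the floor and inside the two-log window. Your antibody amounts also suit a 6 µl well. Run it as written, and read at 665 and 615 nm.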